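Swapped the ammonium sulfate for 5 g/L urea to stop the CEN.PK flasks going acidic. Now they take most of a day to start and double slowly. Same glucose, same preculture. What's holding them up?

Probably the complete switch to urea, which can lengthen lag and slow growth, depending on strain and medium. Try 2.5 g/L each of ammonium sulfate and urea. Ammonium supports fast growth, and its acidification is largely offset by urea's upward push on pH. Light buffer then usually suffices, such as 11.6 mM Na₂HPO₄ plus 4.2 mM citric acid for pH 5.6.

CEN.PK can grow well on urea, so check these too:

1. Yeast breaks down urea with a biotin-dependent enzyme, and standard yeast nitrogen base supplies only 2 µg/L biotin. Bring it to 50 µg/L from a fresh stock.
2. If you autoclaved the urea, suspect that first instead. Heat produces ammonia and inhibitory cyanate, and raises the pH. Add it from a fresh, filtered stock after cooling, and start at pH 5 to 6.
3. An ammonium preculture has its urea genes repressed. That adds lag, though it wouldn't explain persistently slow doubling. Preculture in urea medium and transfer during exponential growth.
4. You also removed most of the sulfate. Magnesium sulfate usually supplies enough, but check that your recipe has it. The usual swap for 5 g/L ammonium sulfate is 2.3 g/L urea plus 6.6 g/L potassium sulfate, matching both nitrogen and sulfur.

Check the pH of your uninoculated medium, then run five flasks: the current medium, the current medium plus biotin, fresh filtered urea medium with biotin and potassium sulfate, the buffered mixture, and an ammonium control. Rescue in the second points to biotin, and in the third but not the second to heating or sulfate. Check final pH, and passage the best once more to see whether the lag disappears.

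If growth stays slow, return to ammonium sulfate with 100 mM MES at pH 6, checking that the buffer doesn't add lag.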